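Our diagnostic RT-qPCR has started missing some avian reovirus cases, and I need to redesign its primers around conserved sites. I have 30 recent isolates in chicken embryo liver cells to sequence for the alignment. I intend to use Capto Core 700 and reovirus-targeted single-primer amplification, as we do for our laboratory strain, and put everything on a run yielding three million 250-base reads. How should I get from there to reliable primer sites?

A site can only be called conserved in isolates where you have covered it, and your plan is likely to leave gaps. Unlike culture-adapted strains, field isolates commonly give only 1–5% viral reads after that preparation. With 100,000 reads each, two-thirds passing and 2% viral, mean depth would be about 14×, against a goal of 200×.

1. Keep the resin, using two rounds, but remove chicken rRNA from the extract before cDNA synthesis. Bind DNA probes to the 18S, 28S and mitochondrial RNAs, degrade the hybridized RNA with RNase H, destroy the probes with DNase I, and recover the remainder on beads. Viral reads then usually exceed 50%.
2. Amplify and sequence a few isolates first, because that expectation comes from limited experience. Map the reads to chicken and reovirus.
3. Divide 28,200 by the observed viral fraction to get reads per isolate. Your run suffices at 50%, but 10% would require about 8.5 million in total.
4. Assemble the nonhost reads, verify all ten segments, and choose primer sites with about 30× coverage or more in every isolate.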